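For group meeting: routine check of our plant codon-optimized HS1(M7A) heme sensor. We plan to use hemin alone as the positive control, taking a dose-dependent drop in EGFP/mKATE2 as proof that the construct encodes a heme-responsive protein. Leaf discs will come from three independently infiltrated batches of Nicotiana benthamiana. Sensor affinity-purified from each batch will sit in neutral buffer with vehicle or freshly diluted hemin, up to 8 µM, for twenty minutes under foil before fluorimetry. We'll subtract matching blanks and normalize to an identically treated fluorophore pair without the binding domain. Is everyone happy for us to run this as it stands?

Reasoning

Could hemin alone fail to move a working sensor? It supplies ferric heme, and the M7A substitution weakens binding. But I still expect micromolar hemin to give appreciable occupancy. The aim is a dose response, so I don't need saturation or a reductant.

Could the leaf material alter the hemin during those twenty minutes? In discs or crude extract, I would worry. Tissue can degrade heme, while membranes and proteins soak it up. Here the sensor is affinity-purified first. That removes most of those competitors, along with chlorophyll and any uptake barrier.

Could the sensor arrive already full of plant heme? Some may bind in the leaf. But a weakened site should tend to lose it during washing. Partial loading would only shrink the response. The sensor will also draw down free hemin as it binds. That shifts the apparent affinity, which isn't being claimed.

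Could the ratio fall without binding at the intended site? Hemin absorbs more at EGFP wavelengths than at mKATE2 wavelengths, so it could. Blank subtraction wouldn't correct that. The identically treated fluorophore pair should, and it covers nonspecific quenching too. What if plant proteases have clipped the protein? Loose fluorophores would add a constant signal. They would blunt a response rather than create one.

Will the hemin stay usable? It aggregates in neutral water, but fresh dilution and a short incubation limit that. Foil limits light damage. The buffer and vehicle control guard against a pH effect on EGFP. Three independent batches will show whether one preparation is odd.

I find no likely failure left uncovered, and I'm fairly confident the test will work. Yes, run it as it stands. A reproducible, dose-dependent drop beyond the control pair would be good evidence that the construct encodes a heme-responsive protein.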